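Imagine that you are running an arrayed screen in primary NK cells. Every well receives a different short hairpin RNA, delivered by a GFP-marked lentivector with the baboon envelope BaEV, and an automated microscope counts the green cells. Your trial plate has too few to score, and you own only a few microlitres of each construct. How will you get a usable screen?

You could buy an enhancer, but you will do better by thickening the medium, which is normally too runny. Add methylcellulose until the final mixture measures three centipoise at 37°C, leave cells and vector in it for twenty-four hours, and wash. Expect transduction to climb about five- to eightfold without noticeable harm. Enhancers add nothing further, and going thicker gives back some of the gain. The envelope seems to need its receptor present, which is why BaEV suits NK cells. Evidence remains modest, so try one plate against ordinary medium first.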